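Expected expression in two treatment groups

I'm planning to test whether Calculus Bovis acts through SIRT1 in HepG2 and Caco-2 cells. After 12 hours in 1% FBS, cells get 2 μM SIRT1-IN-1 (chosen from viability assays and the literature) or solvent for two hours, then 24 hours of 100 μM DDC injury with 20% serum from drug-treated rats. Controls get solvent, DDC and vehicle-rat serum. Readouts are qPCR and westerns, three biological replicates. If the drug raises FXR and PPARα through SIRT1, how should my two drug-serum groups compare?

SIRT1 deacetylates and activates PGC-1α, a coactivator that supports FXR and PPARα expression and activity. If Calculus Bovis works through this route, drug serum should raise both receptors in DDC-injured cells, and inhibiting SIRT1 beforehand should remove much of that rise. SIRT1-IN-1 blocks catalytic activity, so SIRT1 mRNA and protein need not fall even when the inhibitor is working.

Could the inhibitor lower FXR and PPARα by itself? General toxicity is an unlikely cause at a dose chosen from viability assays, and both drug-serum groups share the same serum, solvent and injury. Loss of basal SIRT1 activity could lower them somewhat, but that pushes in the same direction as blocking the drug, so it leaves the predicted ordering intact. It matters if you later argue backward from a decrease to the mechanism. For that claim, an inhibitor group with DDC and vehicle-rat serum would show whether the drug's effect itself shrinks under inhibition.

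The size of the drop depends on how fully 2 μM inhibits SIRT1 in 20% serum and how much of the response uses that route. A partial reversal would therefore fit your hypothesis, and the two cell lines need not respond equally. Protein changes may also be smaller than mRNA changes at 24 hours.

**The drug-serum group with solvent should have the higher FXR and PPARα mRNA and protein levels in both cell lines. The drug-serum group with SIRT1-IN-1 should be lower, falling back toward the injured vehicle-serum controls.**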